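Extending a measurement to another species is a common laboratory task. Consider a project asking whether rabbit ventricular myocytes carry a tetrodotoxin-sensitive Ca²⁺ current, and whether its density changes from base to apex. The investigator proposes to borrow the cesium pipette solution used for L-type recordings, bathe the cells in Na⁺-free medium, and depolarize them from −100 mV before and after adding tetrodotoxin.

The borrowed cesium is what catches an electrophysiologist's eye. Under these conditions it flows out through cardiac Na⁺ channels, as potassium would, and remains in the subtracted record, opposing Ca²⁺ entry. In mouse apex at room temperature it obscures the whole inward current, which impermeant N-methyl-D-glucamine (NMDG⁺) brings into view. Rabbit cells may be similarly affected. Anyone wishing to retain cesium should first test both fillings in each region, rejecting it if it yields outward tetrodotoxin-sensitive current or clearly less inward current. Otherwise, substitute 150 mM NMDG⁺ and record base and apex in identical solutions.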